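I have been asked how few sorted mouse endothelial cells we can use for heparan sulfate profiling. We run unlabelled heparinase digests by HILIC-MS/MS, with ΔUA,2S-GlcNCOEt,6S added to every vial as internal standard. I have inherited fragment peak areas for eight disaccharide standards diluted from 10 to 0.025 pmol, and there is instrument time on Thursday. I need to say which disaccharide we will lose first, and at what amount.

My instinct says the trisulfated one, because it sheds sulfate and forms adducts. But the spike never gets diluted, so whatever it adds to an analyte's channel will eventually dominate. Its nearest relative is ΔUA,2S-GlcNAc,6S, which could need roughly ten times more material than the rest. Evidence for that size is thin, so I must test our lot.

On Thursday I will start with solvent, then replicate vials containing only the spike, and extract all eight analytes' transitions. These go ahead of strong standards to avoid carryover. I will also halve and double the spike. A peak that follows those changes comes from the internal standard, and I would then use the smallest spike that gives precise areas in every vial.

Next I will fit R, summed analyte fragment area over internal standard area, against amount, adding levels between 0.025 and 0.25 pmol. With s as the standard deviation of R in spiked blanks, detection starts near 3.3s/slope and quantification near 10s/slope. Replicate low standards must confirm both. Sulfate loss gets my attention if those blanks are clean.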